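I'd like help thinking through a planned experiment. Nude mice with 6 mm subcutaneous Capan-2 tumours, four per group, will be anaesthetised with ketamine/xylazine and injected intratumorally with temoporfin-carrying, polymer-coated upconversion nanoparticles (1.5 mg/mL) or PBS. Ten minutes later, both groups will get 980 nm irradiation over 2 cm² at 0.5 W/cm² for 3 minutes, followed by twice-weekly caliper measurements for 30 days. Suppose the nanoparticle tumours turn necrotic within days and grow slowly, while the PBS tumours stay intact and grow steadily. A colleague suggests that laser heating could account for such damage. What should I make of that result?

Your colleague has a real mechanism in mind, since water absorbs at 980 nm and 90 J/cm² could warm tissue by several degrees or more. However, the PBS tumours receive the same light, anaesthetic and injection. If laser heating alone caused necrosis, they would be damaged too, and in your scenario they stay intact.

For heat to explain the difference, the particles would have to add substantial absorption. Ytterbium absorbs weakly: at 1.5 mg/mL and typical doping, I estimate roughly 0.01 per cm, against about 0.5 per cm for water. That adds only a few percent before dilution in the tumour, and temoporfin barely absorbs at 980 nm.

The other possibility is that the formulation is toxic without irradiation, which these two groups cannot formally exclude. Rapid gross necrosis would be surprising from a small dose of coated particles and unactivated temoporfin, though, whereas it is typical of photodynamic injury.

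I would read the result as a real antitumour effect of the nanoparticle treatment, most likely photodynamic, which laser heating does not account for. Mild warming might assist it. If you want to demonstrate light dependence explicitly, add a nanoparticle group without irradiation, keeping all the animals in subdued light.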